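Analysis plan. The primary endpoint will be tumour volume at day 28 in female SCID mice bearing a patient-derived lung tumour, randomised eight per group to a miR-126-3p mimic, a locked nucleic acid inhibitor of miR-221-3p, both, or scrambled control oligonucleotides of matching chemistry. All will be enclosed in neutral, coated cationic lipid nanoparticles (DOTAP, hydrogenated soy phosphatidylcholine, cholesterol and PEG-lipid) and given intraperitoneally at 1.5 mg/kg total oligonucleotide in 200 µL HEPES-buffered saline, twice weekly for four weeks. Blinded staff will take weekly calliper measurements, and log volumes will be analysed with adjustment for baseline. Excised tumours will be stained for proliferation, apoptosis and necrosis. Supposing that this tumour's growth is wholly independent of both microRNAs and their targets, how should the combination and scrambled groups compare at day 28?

With both microRNAs and their targets irrelevant to growth, any systematic difference would have to come from something else that your control fails to match. The main candidate is innate immune stimulation. SCID mice retain macrophages and natural killer cells, so repeated oligonucleotide doses in DOTAP particles could induce cytokines and slow a tumour. However, your scrambled group receives the same lipids, chemistry, total dose, route and schedule. The neutral PEG coating should limit inflammation, and whatever the carrier does provoke should occur in both groups. The combination also carries no extra load, since 1.5 mg/kg is the total.

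What need not cancel is an effect of sequence, such as a stimulatory RNA motif, off-target silencing or toxicity from a particular locked nucleic acid. To change your answer, this would have to be strong and sustained enough to shift volume by roughly a third or more, about what eight mice per group might resolve. At around 30 µg per mouse twice weekly, with nothing here pointing to such a sequence effect, that is possible but unlikely. Your control should simply mirror the combination's mix of duplex and locked nucleic acid, as matching chemistry implies.

You should expect similar day 28 volumes in the combination and scrambled groups, with a baseline-adjusted ratio near one and no consistent difference in proliferation, apoptosis or necrosis. Any shared nanoparticle effect could shift both groups relative to untreated mice, but it would not separate them, so your comparison stands as planned.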